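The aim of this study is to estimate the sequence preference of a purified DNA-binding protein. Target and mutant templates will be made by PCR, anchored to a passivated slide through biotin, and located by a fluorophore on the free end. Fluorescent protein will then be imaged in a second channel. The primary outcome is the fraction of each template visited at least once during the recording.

Binding will be scored after the DNA's fluorophore has been cut off. A mapping dye can attract the protein's label, producing events that off-target controls never sample. With a true bound fraction p and an independent artifact fraction a, the outcome becomes p + (1 − p)a, which makes the templates look more alike. Bleaching is an uncertain remedy because its products stay attached.

Each labeled primer will therefore contain a restriction site about six bases from the dye, absent elsewhere in the template and clear of the footprint. Both templates will be loaded and mapped sequentially in one field under weak illumination, with fiducial beads. We will digest in darkness for a time sufficient for spot loss to plateau, wash, and correct drift. Only positions that have gone dark before protein injection will enter the denominator. Staining a spare chamber will verify DNA retention.

Support for this artifact is limited to a qualitative report involving Atto633 and Atto565-Tris-NTA. Digestion will be omitted if cut and uncut mutant DNA respond alike to both labeled protein and free label.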